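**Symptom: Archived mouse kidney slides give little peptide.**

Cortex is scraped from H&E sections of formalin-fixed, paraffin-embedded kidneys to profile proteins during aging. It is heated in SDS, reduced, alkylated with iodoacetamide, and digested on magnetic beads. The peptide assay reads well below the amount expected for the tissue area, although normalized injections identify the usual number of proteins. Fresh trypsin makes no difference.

**Likely cause:** Eosin may interfere when reduction and alkylation take place in the lysate, leaving as little as a fifth of the normal yield. Later washes cannot be trusted to reverse this.

**Fix:** Extract without DTT or iodoacetamide. Capture proteins on SP3 beads with 2.5 volumes of acetonitrile, then wash twice in 70% ethanol and once in acetonitrile. Only afterward should you reduce, alkylate and digest in 50 mM ammonium bicarbonate.

**Verification:** The effect is unconfirmed in kidney. Check that equal stained and unstained areas now give similar peptide amounts.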